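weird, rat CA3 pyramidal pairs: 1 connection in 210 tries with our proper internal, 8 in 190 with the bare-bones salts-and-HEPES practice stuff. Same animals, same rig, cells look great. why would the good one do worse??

My bet is the ATP, and possibly GTP, in your proper internal. Positive pressure sprays them into the slice as you approach, and real CA3 connections can then look absent while both cells seem perfectly healthy. The mechanism isn't settled, but extracellular enzymes turn ATP into adenosine, which reduces glutamate release through presynaptic A1 receptors. Your practice solution has no nucleotides to spill.

The difference, about 0.5% versus 4%, is unlikely to be chance (Fisher's exact p is roughly 0.02), although nine connections leave its size uncertain. Before collecting hundreds more pairs, I'd do this:

1. Record an associational field EPSP in CA3 and bring a pipette of each internal nearby at your usual pressure. I'd expect the proper one to depress the response and increase paired-pulse facilitation.
2. Repeat in 100 to 200 nM DPCPX, an A1 antagonist. If that prevents the drop, it points to adenosine. CA3 can burst in DPCPX, so raise calcium and magnesium to about 4 mM each throughout if necessary.
3. For pairs, leave out ATP and GTP. For long recordings, fill the tip with the bare solution and backfill with the proper one just before use, though they gradually mix. Keep pressure around 20 to 30 mbar and get both pipettes in place promptly, since the second approach also doses the first cell's synapses.
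4. Wait 10 to 15 minutes after the last approach, though recovery may be incomplete, and test with short 20 Hz trains before calling a pair unconnected.

If neither solution affects the field, it may be missing a very local effect, or something may be acting inside the presynaptic cell. Compare the recipes for extra EGTA or BAPTA, which can reduce release, and check pH and osmolarity in a fresh batch. Also check that the practice pairs weren't closer together, deeper or recorded by someone else, and that those eight responses have short, consistent latencies.

In the meantime, the bare solution is reasonable for quick connectivity counts, though responses may run down in longer recordings. To publish the difference, interleave your proper internal with and without ATP and GTP in separate slices, aiming for roughly 500 tested directions each. Don't pool the two datasets, because the 1 in 210 probably includes false negatives. Report each as a detection rate, with its internal.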